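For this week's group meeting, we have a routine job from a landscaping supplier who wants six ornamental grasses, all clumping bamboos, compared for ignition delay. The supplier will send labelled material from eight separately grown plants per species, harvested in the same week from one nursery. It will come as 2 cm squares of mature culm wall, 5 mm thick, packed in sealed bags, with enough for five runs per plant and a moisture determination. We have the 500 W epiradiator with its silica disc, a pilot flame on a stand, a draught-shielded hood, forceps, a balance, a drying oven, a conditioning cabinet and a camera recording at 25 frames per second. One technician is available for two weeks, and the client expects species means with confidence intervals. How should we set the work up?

Six species, eight plants and five runs make 240 ignitions. At roughly ten minutes each, including cleaning and letting the disc recover, we need about forty hours, which fits the fortnight. The camera resolves 0.04 seconds, ample for delays probably lasting tens of seconds or more. Our real replication is eight plants per species, so the five runs should be averaged before we calculate intervals.

Moisture could dominate the ranking, but the plants share a nursery and harvest week, the bags are sealed, and we have material to measure it. Conditioning walls this thick could consume much of our time while removing differences that matter in a living hedge. Disc drift is also manageable through ordinary warm-up and randomised order, and equal thickness removes the most obvious size effect.

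The squares are less uniform than they sound, though. Bamboo has a dense, waxy, silica-rich outer skin and softer tissue inside, and it curves. At 5 mm, the heated face will approach ignition well before the other catches up. Skin down, a piece rests on its convex surface, while skin up, it arches over the disc. If we drop pieces either way up, we risk mixing two different tests, or biasing a species whose pieces tend to land one way. We cannot predict the size of that effect, but preventing it costs nothing, and the skin is what an approaching fire meets.

We will therefore run the standard piloted test on material as received, placing every square at the disc's centre with its outer skin down. With the pilot fixed, we will test one piece per plant in each of five randomised rounds, timing from contact to sustained flame and recording any failures to ignite separately. The client will get species means and 95% intervals from the eight plant averages, alongside oven-determined moisture, described as results for outer culm surfaces.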